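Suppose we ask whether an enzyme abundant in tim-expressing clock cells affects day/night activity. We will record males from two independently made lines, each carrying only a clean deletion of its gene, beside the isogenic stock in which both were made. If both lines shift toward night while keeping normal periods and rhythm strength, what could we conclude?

Stray background mutations are the usual concern, but agreement between independent lines from one stock makes them unlikely. The comparison sets a protein's presence against its absence, which can mislead when supplying the protein has effects of its own. In malaria parasites, for example, a DNA-binding carrier can activate a reporter and make an attached domain look functional.

The phenotype also resembles a fly artifact: unrelated proteins driven by tim-Gal4 can shift day/night activity while sparing free-running rhythms, possibly through expression burden. Parental controls miss this, so overexpression claims require comparison with unrelated proteins.

That artifact needs a driven protein, however, and none of these flies makes one. The original stock is therefore the right control. Record about 32 flies per genotype together and compare each deletion with that stock. A shared shift supports the conclusion that the gene is needed for normal day/night balance, without establishing in which cells it acts.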